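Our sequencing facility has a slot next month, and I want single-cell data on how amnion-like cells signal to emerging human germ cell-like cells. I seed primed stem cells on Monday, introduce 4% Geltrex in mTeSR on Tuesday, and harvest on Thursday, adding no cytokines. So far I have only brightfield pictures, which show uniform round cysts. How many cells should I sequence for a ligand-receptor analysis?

Bring the Geltrex forward to 2 hours after seeding before you sequence anything. Tuesday's addition gives epiblast-like or amniotic cysts lacking germ cell-like cells, so your receiving population would be missing at any sample size.

Include 10 µM Y-27632 in that first 4% overlay, withdraw it 24 hours after seeding, and refresh the matrix medium daily. Stain sister wells on day 3 for TFAP2C, SOX17 and NANOG, expecting a few percent triple-positive cells. Then divide the number of germ cell-like profiles you need by that measured fraction, allowing extra for losses.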